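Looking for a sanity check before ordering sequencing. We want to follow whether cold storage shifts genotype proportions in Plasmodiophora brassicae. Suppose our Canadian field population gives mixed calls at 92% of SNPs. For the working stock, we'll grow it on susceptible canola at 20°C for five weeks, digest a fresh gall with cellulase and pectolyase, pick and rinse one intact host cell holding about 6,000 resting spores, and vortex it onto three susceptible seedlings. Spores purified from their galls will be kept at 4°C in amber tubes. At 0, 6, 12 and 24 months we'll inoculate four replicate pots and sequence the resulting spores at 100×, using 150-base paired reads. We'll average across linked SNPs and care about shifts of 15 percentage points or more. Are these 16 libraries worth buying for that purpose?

I'll start with whether the sequencing can see a 15 point shift. At 100× pathogen coverage, a SNP at 50% has a sampling error of about five points, and averaging across linked sites and four pots reduces that considerably. Short reads are adequate for allele frequencies, and purifying the spores limits host DNA. Regrowing them adds selection in the plant, but every time point gets the same passage, so I can read the result as a change among spores still able to infect.

What I'm less sure of is whether the stock will contain genotypes to follow. The 92% mixed calls describe the field population, whereas everything stored descends from one host cell. Its 6,000 spores sound like a large sample, but they arise from plasmodial growth within that cell and could trace to very few founders. Passage through three seedlings cannot restore what was lost.

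Does that make the stock clonal? I can't conclude that. A cell could be colonized more than once, and fusion and meiosis could leave genetically different spores even within one plasmodium. Unlike a single haploid spore, a single host cell guarantees neither uniformity nor diversity. If the stock is nearly uniform, though, two years of flat frequencies would say nothing about storage. The time zero samples can settle this directly, and they are needed anyway.

So I would buy only the four baseline libraries now. I would order the other twelve if those show plenty of SNPs at intermediate frequencies in single-copy regions, with pots agreeing well within 15 points. If they don't, I would rebuild the stock from many pooled galls before starting the storage series. I'm confident in staging the purchase, although I can't predict how much diversity that one cell will retain.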